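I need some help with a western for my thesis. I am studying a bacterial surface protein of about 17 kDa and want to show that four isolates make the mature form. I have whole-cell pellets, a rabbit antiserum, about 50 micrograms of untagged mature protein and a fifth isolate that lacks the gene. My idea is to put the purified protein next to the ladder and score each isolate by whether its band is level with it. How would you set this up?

Add a lane of purified protein mixed into lysate of your fifth isolate, and score against that. In E. coli, whole-cell lysate makes the fimbrial subunit CfaB run above its purified form, and mixing the standard into lysate brings it to about the native position. Whether your protein shifts is an open question, but if it does, your present layout would make mature protein look unprocessed.

1. Suspend all five pellets in the same buffer at the same cell density, and lyse them identically. This matching matters most, because it lets the reference account for effects of cell contents, buffer and total load together.

2. Add purified protein to an aliquot of the gene-negative lysate, starting at 500 ng per lane. A positive isolate will not do, since its own protein could be mistaken for the standard.

3. Prepare the same amount of purified protein without lysate, made up to the same volume. Comparing the two standards will show any shift.

4. Keep an aliquot of negative lysate with nothing added, to reveal background bands from the antiserum.

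5. Mix every sample 1:1 with 2x Laemmli buffer, heat them alike and load equal volumes. Run the ladder, pure standard, mixture, four test isolates and plain negative lysate, then transfer and probe as usual.

6. Compare positions. If the test bands align with both standards, the pure one will suffice in future. If they align only with the mixture, keep that as your reference. An offset that persists against the mixture is the reason to investigate processing or antibody specificity, since mixing does not remove real mass such as an uncleaved signal peptide.

The mixture uses just one hundredth of your stock. Put it on your first gel, and score the isolates whose bands align with it as having protein of the mature size.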